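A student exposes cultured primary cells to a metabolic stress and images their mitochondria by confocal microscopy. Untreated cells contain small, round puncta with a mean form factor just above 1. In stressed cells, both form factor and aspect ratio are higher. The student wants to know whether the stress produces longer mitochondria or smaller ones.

**1. The controls are already round. Why does that matter?**

Form factor, perimeter²/(4π × area), starts near its minimum, so budding during fission can raise it just as elongation can.

**2. Does the higher aspect ratio settle the matter?**

No. Buds and dumbbells increase that index too.

**3. What should the student measure next?**

The student should measure size independently, preferably as each profile's greatest edge-to-edge distance in electron micrographs from the same time point. Smaller profiles support fragmentation, while longer profiles with continuous tubules support elongation.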